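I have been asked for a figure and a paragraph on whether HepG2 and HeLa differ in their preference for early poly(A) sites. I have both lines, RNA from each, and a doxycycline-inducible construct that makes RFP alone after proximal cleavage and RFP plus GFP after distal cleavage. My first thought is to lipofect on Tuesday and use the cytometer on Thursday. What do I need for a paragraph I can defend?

Thursday's experiment would make these two lines look too alike, as transient reporters do. I need the construct integrated with piggyBac, which brings out HepG2's greater proximal usage. I will select independent pools, induce for 24 hours, measure log2(RFP/GFP), and check isoform ratios in my RNA. If they agree, I can safely write, "The integrated reporter and endogenous genes both favour proximal sites more in HepG2." Presenting the reporter gap as the size of the endogenous difference would go too far. I will start the pools and move the cytometer booking.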